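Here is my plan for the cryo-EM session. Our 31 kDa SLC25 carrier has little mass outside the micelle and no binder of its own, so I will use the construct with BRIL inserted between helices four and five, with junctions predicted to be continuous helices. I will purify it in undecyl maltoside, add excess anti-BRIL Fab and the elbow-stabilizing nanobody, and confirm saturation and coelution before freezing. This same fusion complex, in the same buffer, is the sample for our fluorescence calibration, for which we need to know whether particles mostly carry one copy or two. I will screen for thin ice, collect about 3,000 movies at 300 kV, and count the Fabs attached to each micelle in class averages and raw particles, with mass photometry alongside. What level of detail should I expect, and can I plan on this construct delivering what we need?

The detail you can get depends mostly on how rigidly the Fab sits relative to the carrier. BRIL, Fab and nanobody add roughly 75 kDa outside the micelle, which gives you plenty to pick and align. A prediction of continuous helices does not guarantee stiff junctions, however, and these carriers are mobile proteins. The Fab could align well while the membrane helices blur, so I would not count on side chains or a traceable carrier from 3,000 movies.

Counting needs much less. A Fab is about seven nanometres long and recognizable at around twenty angstroms. A flexible second Fab might fade from a class average, but you are also inspecting raw particles, and two Fabs that overlap in one view should separate in others.

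Could a particle with two carriers display only one Fab? Excess Fab and confirmed saturation make empty sites unlikely before freezing. Some complexes may then be damaged at the air-water interface, but mass photometry never exposes them to that thin film, and a second carrier with its binders would add over 100 kDa. Photometry has its own weaknesses, since dilution can separate complexes and detergent adds background. Even so, empty micelles and free Fab should be considerably lighter than your complex, and agreement between such different measurements would be persuasive for a question about the majority.

The insertion or the detergent might also change how the carrier folds or associates. That would be serious if you were claiming its oligomeric state in mitochondria. Your calibration uses this very fusion complex in this very buffer, so whatever copy number the engineering produces is the one you need to know. Redesigning the junctions would cost time and buy detail that the calibration does not use.

Expect a clear micelle with recognizable Fabs, perhaps at ten to twenty angstroms in a reconstruction, with anything finer a bonus. I am unsure of that resolution but fairly confident that you can distinguish mostly one copy from mostly two. Go ahead with this construct and session.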